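A fluorescent probe glows more brightly as a soap-like compound pushes it off bacterial lipids, and then, with still more compound, the glow can fade. I read that mixed clusters probably trap and dim the probe, so the highest doses understate binding.

My other reading concerned plant extracts that puncture cultured gut cells at low doses but appear gentle at high ones, possibly because the harmful components precipitate. The mechanisms may differ, but in each case a material of awkward solubility gives a deceptively small answer at the top of its range.

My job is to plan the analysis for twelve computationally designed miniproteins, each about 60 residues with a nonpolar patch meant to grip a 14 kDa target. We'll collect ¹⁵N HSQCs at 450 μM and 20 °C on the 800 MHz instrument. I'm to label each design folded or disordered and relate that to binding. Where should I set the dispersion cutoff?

Any cutoff would rest on one crowded sample of something built to be sticky, and self-association can mute a signal. Dispersed peaks are my counterpart to the glow and the leakage. I know from NMR that large assemblies lose their rigid residues' peaks while mobile ends stay visible. I don't know that these designs assemble, but if they do, I'll call folded ones disordered, perhaps especially those with the biggest binding patches.

So a clustered spectrum gets the label "unresolved" until I've counted its peaks against residues minus prolines minus one and rerun it. I'll use about 20 μM, far more scans, and CHAPS in steps to about 10 mM, an addition that neither assay would have suggested. Many new dispersed peaks will mean "probably folded". A nearly complete, sharp set that stays clustered will mean "probably disordered". Since CHAPS could obstruct binding, that column will come from detergent-free spectra of labeled target with a slight excess of unlabeled design, scoring intensity losses and shifts against a nonbinding control.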